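# Nanoparticle epitope labelling in buffer can far exceed labelling in serum

When you use antibodies to judge what a protein-coated nanoparticle displays in blood, labelling in buffer can greatly overpredict probe binding in serum. With antibody–quantum dot probes, 50% human serum or plasma gives only about 5–20% of the buffer signal, even after the free target is depleted. This holds for transferrin adsorbed on 200 nm polystyrene, and for IgG in serum coronas on 200 nm polystyrene and 100 nm silica.

For IgG on polystyrene, signal falls because serum hinders binding while it is present. Exposure only before or after labelling leaves the signal near buffer level. Loosely associated proteins, the soft corona, probably screen the epitopes, although serum could instead foul the probe or occupy it with residual target. Transferrin-coated particles also gain firmly bound plasma proteins, so their drop may reflect lasting coverage.

Titrate the probe in both buffer and 50% target-depleted medium for one hour at 37 °C with agitation. Read unwashed against probe-only blanks and compare the plateaus. On an ordinary cytometer, set scatter thresholds to exclude free probe, and raise particle concentration until side scatter clears background, deliberately illuminating many particles per event. Start at 0.5 mg/mL for 200 nm polystyrene or 1 mg/mL for 100 nm silica. Hold concentration constant, because each event sums many particles.

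If signal drops, run two order-of-addition controls, matching particle concentration after washing. First, expose particles to the depleted medium for an hour, wash, and label in buffer. Low signal here points to epitope loss or lasting coverage. Second, label in buffer, wash, and read in the depleted medium. Low signal here points to optical interference or loss of bound probe. If both match the buffer sample, the medium hinders binding, whether it acts on the particle or the probe.

Don't assume that the size of the drop carries over to other probe types, grafted ligands, antifouling coatings, dilute serum or particles below 100 nm. Check receptor binding or cell uptake directly before predicting them from either reading.

Washing and labelling in buffer remains right for finding which epitopes a firmly bound corona exposes, and for particles used only in buffer. If your question is binding in serum, label in both. Keep the buffer value if they agree. Otherwise, run the two controls and report each value as binding of that probe in that medium.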